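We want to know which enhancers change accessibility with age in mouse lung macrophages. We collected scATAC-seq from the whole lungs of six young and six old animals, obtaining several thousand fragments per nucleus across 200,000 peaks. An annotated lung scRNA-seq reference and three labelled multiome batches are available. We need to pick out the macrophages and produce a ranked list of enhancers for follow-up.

Work backwards from the enhancer measurement. If a fraction f of the fragments assigned to macrophages comes from other cells, the observed signal is (1 − f)a + fb, where a is macrophage accessibility and b is that of the contaminants. Mislabelling dilutes real changes, and creates false ones if f varies with age. The list therefore depends on the labels.

Those labels must be inferred one nucleus at a time. Several thousand fragments cannot cover 200,000 peaks, so most open peaks read zero. A roughly Poisson count with mean λ has a signal-to-noise ratio of √λ, while a sum over k similarly behaving sites has √(kλ). This suggests labelling from gene-level sums, even though the multiome permits peaks and our final question concerns enhancers.

1. Form gene activity matrices Z from fragments in gene bodies plus 2 kb upstream, defining and normalizing them identically for multiome and query.
2. Encode the K reference types in Y as +1 for membership and −1 otherwise. Fit Y ≈ X_ref B on normalized RNA by partial least squares, cross-validating from a start of K components.
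3. Rescale X_multiome B to obtain continuous scores S.
4. Because the same nuclei supply both measurements, fit S ≈ Z_multiome C, again by partial least squares.
5. Rescale Z_query C and label each nucleus by its maximum.
6. Check the choice, since the evidence is limited to one healthy tissue, is weaker for fine types, and does not prove the sparsity explanation. Harmonize the label categories, train through each multiome batch in turn, and predict the others from ATAC. Compare mean per-type error for peaks and gene activity, and keep the better input.
7. Return to peaks for the biological question. Sum macrophage peak counts within each mouse, test old against young with mice as replicates, and rank the distal peaks as candidate enhancers.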